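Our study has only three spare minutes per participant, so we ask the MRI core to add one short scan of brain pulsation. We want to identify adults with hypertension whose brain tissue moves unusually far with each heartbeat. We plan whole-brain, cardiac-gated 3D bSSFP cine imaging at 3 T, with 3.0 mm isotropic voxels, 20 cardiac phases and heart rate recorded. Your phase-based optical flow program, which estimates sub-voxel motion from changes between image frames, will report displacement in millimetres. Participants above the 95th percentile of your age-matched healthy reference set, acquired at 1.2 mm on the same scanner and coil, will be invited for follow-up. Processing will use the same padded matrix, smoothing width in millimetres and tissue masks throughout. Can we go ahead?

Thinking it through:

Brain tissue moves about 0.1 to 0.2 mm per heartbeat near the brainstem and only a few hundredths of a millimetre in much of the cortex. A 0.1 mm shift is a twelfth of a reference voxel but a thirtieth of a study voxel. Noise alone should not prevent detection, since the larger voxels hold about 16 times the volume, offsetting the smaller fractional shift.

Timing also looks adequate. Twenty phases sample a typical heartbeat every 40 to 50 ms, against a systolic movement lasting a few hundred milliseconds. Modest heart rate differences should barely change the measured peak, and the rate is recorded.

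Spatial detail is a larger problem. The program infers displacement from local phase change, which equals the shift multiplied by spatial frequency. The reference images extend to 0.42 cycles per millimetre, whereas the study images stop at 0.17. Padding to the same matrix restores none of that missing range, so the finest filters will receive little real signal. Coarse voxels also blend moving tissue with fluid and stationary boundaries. Does that blending necessarily reduce the reported motion? It would if the scan averaged measured displacements, but here displacement is inferred from images. A blurred edge still travels the same distance, while brightness changes in a mixed voxel may be mistaken for travel. A given error in voxels also becomes 2.5 times larger in millimetres. There are thus arguments in both directions.

The outcome is an empirical matter that the protocol alone does not reveal. Beyond roughly 1.8 mm, this method tends to overstate displacement, even with matched matrix and smoothing. The evidence is slim and the mechanism unconfirmed, but the likely consequence is that people with normal pulsation would be invited for follow-up.

The study should not use the existing threshold. Given the three-minute limit, collect healthy, age-matched reference scans at 3.0 mm and take the percentile from those. The mismatch very probably matters, although its size is unknown. Before inviting anyone, compare both resolutions in a small group against scan-rescan variability, and check that heart rate differences do not explain who is flagged.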